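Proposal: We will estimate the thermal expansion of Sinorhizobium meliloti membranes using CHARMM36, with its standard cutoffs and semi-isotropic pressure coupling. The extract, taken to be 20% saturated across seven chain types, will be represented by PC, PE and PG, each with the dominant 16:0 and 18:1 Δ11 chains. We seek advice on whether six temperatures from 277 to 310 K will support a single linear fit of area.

Review: Area is notoriously sensitive to run settings, but yours are the standard ones. My concern is the reduction of a natural blend to its leading members. This can distort the share of each class, and probably removes irregularities that hinder close packing.

Your model is 50% saturated, two and a half times the target, and has a single kink position. If its coldest points begin to order, they will steepen the fit and inflate the expansion coefficient, however many temperatures you add. The evidence comes from E. coli simulations and varies among laboratories, so treat this as something to test.

Because a bilayer of dominant native chains can be too ordered in the cold, please revise the composition before fixing the analysis. Put palmitoyl on only 40% of the lipids, and give the rest two kinked chains. Try replacing Δ11 with oleoyl, whose Δ9 bond lies nearer the middle and may make up for the omitted chains. Compare area, thickness and trans fraction with a full-composition reference, including microsecond replicates at 277 K. Fit one line only where the plots are straight and the models agree in value and slope.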